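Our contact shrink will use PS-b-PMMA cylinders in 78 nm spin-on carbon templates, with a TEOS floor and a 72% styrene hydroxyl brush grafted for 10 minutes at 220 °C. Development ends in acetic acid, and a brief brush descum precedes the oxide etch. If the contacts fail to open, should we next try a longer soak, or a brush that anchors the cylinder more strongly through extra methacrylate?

Both ideas assume that you know how the floor behaves from what you put on it. Yet the same graft can give different wetting on different substrates. And a substrate that likes the removable block may simply take a coating of it, burying that coating under the insoluble block attached.

Here, expect carbon that prefers PS and oxide that already prefers PMMA. More soaking cannot remove the PS between cylinder and floor. Extra methacrylate could make matters worse, since simulations with PS-wetting walls predict more residue as the floor's liking for PMMA grows.

So treat the failure as a probable PS plug, tens of nanometers deep, which your styrene-rich brush hasn't prevented. Get its thickness from a TEM cross-section of a developed sample. Replace the descum with directional oxygen plasma lasting that thickness divided by the in-hole etch rate, plus overetch, and make sure enough mask is left for the oxide etch. If you do change the floor, aim for neutral or PS-wetting. That should shrink the plug, but the support is only simulation, so section it again.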